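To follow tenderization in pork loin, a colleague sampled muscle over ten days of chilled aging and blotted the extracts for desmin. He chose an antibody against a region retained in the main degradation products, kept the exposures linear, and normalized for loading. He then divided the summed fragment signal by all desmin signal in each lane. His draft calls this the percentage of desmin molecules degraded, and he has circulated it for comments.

The draft's percentages describe signal, and may overstate or understate degradation. Even after denaturation, an antibody can detect epitope-bearing fragments much more or less efficiently than their parent. His careful exposures and normalization leave that possibility untouched.

What he most needs is a view of the same fragments without the antibody. He should digest purified desmin with graded calpain doses, run matching Coomassie gels and blots within their linear ranges, and identify the products by mass spectrometry. Each form's response is r = W × M/C, where W is blot intensity, M is sequence-derived mass, and C is stain intensity.

After checking responses and detection limits by spiking denatured pork extract, he can recalculate each band's intensity I as 100 × (I/r)/Σ(I/r). This approximates its share of the tracked forms, and should reproduce the stained composition of a fresh digest.

The bias has only qualitative support from one protein, so desmin's factors may prove equal. Until he knows, he should report how each individual band changes during aging.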